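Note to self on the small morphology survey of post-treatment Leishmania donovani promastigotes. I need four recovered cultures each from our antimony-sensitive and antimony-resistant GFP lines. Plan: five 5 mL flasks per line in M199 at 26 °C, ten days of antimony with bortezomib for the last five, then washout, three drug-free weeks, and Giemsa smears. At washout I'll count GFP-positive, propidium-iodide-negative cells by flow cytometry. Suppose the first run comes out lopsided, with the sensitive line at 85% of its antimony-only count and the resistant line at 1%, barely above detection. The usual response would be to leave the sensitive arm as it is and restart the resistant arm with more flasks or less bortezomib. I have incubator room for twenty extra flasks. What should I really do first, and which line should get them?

We need cultures that regrow, so let's ask what earns a cell a place in that flow gate. It needs only retained GFP and an intact membrane. A parasite that will never divide again can have both, and proteasome inhibition could prolong the fluorescence by slowing protein turnover. Conversely, a stressed but recoverable cell could be too dim to count.

Then we have the denominators. Antimony alone may already have arrested or killed most of the sensitive line, so 85% could mean that bortezomib made little difference to a population with no future. The resistant control probably kept multiplying, so 1% could reflect blocked growth as well as death. Absolute counts would help, but they still would not tell us which cells can divide.

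Does being barely above detection doom the resistant flasks? Those events might be background, but flow samples only a little of each 5 mL. Assuming a 12 hour doubling time, one competent survivor gives over ten million cells in twelve days, leaving room for a lag within our three weeks. So the resistant arm could recover while the sensitive arm fails, although we cannot forecast that. Lowering bortezomib for one line would also confound our morphology comparison with a treatment difference.

I am confident that these percentages cannot allocate the flasks, and unsure which line will need them. First we should wash out all ten as planned and put a small measured aliquot from each into a limiting dilution plate in drug-free medium, which estimates how many cells can actually regrow. We hold the twenty spaces while following plates and flasks through recovery. They then go, at unchanged doses, to whichever line falls short of four growing cultures, even if that is the sensitive one, and are shared if both do.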